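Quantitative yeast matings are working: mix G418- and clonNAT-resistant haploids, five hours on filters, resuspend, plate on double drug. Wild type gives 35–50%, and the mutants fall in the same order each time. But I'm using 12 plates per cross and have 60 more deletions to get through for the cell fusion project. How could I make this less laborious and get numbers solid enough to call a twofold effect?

Keep the filter matings and replace the spread plates with drip tracks. Make fivefold dilutions in a 96-well plate with a multichannel, put 10 µl of six dilutions along one edge of a well-dried square plate, and tilt it so they run down. With two crosses per plate, on double drug and each single drug, you need 1.5 plates per cross. Photograph them while colonies are small.

Express diploids as a fraction of colonies on the single drug selecting the scarcer parent. Count at least 100 colonies per medium, adding tracks if needed, which gives about 14% counting error on the ratio.

Day-to-day variation will probably matter more, so run three independent cultures on different days, in batches of about 15 deletions with two wild types and a known mutant. Normalize to that day's wild type and analyze log ratios. If replicates agree within about 25%, twofold effects should stand out. Confirm hits with fresh transformants, since 60 comparisons invite false positives. Before calling a hit a cell fusion defect, score about 100 pairs for transfer of cytoplasmic GFP from one parent, because failed nuclear fusion or poor zygote outgrowth also lowers colony counts.

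First, check the tracks against your spread plates using wild type and two mutants. Keep cell numbers and vortexing constant, and hold suspensions on ice.

If filters become the bottleneck, spot the mixtures on YPD and resuspend agar plugs. Retest borderline mutants at three hours, because slow fusers can catch up by five, sometimes even after plating.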